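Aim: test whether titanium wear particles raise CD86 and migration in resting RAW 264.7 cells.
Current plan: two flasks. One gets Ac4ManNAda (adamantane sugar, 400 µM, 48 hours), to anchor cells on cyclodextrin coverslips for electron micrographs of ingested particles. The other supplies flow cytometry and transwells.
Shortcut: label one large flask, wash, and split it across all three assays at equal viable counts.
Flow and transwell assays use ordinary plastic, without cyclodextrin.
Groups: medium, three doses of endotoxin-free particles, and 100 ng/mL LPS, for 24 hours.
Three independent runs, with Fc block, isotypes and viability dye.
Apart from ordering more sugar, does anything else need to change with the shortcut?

The adamantane has a job only on the cyclodextrin coverslips, so on ordinary plastic it won't tether cells or hold them back in a transwell. But having no binding partner doesn't make the labeling inert. The cells would spend 48 hours in 400 µM of a peracetylated mannosamine analog, a substantial exposure that feeds the sialic acid pathway, releases acetate inside the cell and is meant to put bulky hydrophobic groups on surface glycans.

That sits uncomfortably close to both readouts. Sialic acids influence inhibitory Siglec signaling, integrin function and adhesion, and RAW 264.7 cells are easily nudged out of rest by stress. I don't know that this sugar raises CD86 or changes motility, but either is plausible, as is a change in particle uptake. Washing removes free sugar while leaving the incorporated label and any altered cell state. Equal viable counts correct for cell loss, but a living cell can still be primed or sluggish.

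Would the controls cover it? Every group would be labeled, so the comparison would be internally fair. However, it would describe how labeled cells respond, and the aim concerns resting cells. A raised baseline could hide a modest particle effect, while priming could exaggerate one. The medium group couldn't reveal either without an unlabeled counterpart, and 100 ng/mL LPS is strong enough that it might work regardless. Endotoxin-free particles, Fc block, isotypes and viability dye deal with contamination and staining artifacts, so those don't worry me. Three independent runs, though, would simply repeat any labeling bias three times.

I could validate the shortcut by comparing labeled and unlabeled cells across particle doses in both assays, but that would cost far more work than maintaining a second flask. The shortcut also consumes more sugar, and only the micrographs, which document ingestion, gain anything from the label.

I would keep the current two-flask plan, with labeled cells for electron microscopy and unlabeled cells for flow cytometry and transwells, and skip the larger sugar order.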